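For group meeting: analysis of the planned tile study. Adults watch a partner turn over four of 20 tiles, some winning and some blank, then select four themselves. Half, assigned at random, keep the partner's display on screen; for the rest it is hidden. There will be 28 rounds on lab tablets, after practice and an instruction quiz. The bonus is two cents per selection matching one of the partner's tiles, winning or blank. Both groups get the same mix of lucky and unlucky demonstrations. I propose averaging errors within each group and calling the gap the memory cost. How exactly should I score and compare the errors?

Each round yields four selections, so the natural error score is four minus the number matching the partner's tiles, regardless of order or winning status. Random selection would average 0.8 matches, or 3.2 errors. With four selections required, every omission produces one wrong choice, so counting both would double the same error.

A mismatch could arise from forgetting, a stray tap, misunderstanding or a deliberate search for winning tiles. Deliberate searching would matter most, because someone who abandons blank tiles anyway loses nothing further by forgetting them. Here, however, the bonus pays equally for matching winners and blanks, so exploration earns nothing, and practice and a quiz reinforce that rule. The payment is small, but the visible group will reveal whether people follow it. Stray taps and general inattention should be similar under random assignment, and the shared mix of demonstrations prevents luck from favoring either group.

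Winning tiles may be remembered better than blanks, and locations from earlier rounds may intrude. Both are part of the memory cost under these conditions. Lucky guesses mean that errors slightly understate the number of locations forgotten, but they do not invalidate a cost expressed in performance.

The proposed comparison is therefore very likely sound. Average each participant's errors over the 28 rounds, then subtract the visible group's mean from the hidden group's mean. Report that difference in errors per round with a Welch 95 percent confidence interval, using participants as the independent units. Dividing by four gives the cost as a proportion of selections.

One check is worthwhile: tabulate omission rates for winning and blank tiles in the visible group. If both are low, as expected, the gap can reasonably be called the memory cost. Frequent skipping of visible blanks would instead limit the claim to the overall effect of hiding the display.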